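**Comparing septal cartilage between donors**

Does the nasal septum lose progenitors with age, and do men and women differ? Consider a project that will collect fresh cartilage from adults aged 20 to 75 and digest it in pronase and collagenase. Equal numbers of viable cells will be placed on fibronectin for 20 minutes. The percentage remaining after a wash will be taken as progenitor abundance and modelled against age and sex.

This percentage measures adhesion. Approximately one septal cell in two attaches, probably because ordinary chondrocytes also bind fibronectin. An age trend could therefore appear with no change in progenitor number, while a real change in a rare population could go unseen. Confirming identity with CD44 and CD90 after passage does not help, since unselected cells acquire both in culture too.

Because findings are inconsistent across laboratories, begin by establishing the local yield. Plate each digest on both fibronectin and BSA, wash at 20 minutes, and divide attached cells by viable cells plated. A value near one half on fibronectin, with little on BSA, indicates that fibronectin binding is common. Comparable values suggest nonspecific adhesion.

To learn whether attachment marks any special ability, grow attached, unattached and unsorted cells from each donor. Compare their growth, matrix production and differentiation into bone, fat and cartilage.

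Report the original percentage as "20-minute fibronectin attachment", and base conclusions about age, sex and tissue-forming capacity on functional assays, using unsorted cells by default.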